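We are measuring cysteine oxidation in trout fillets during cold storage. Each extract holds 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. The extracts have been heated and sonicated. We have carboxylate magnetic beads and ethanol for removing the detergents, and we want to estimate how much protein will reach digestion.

Input protein ends up either captured or dissolved, so unbound fraction = supernatant concentration × supernatant volume ÷ input mass. Native solubility and repulsion between negative surfaces suggest a large fraction. However, these proteins are unfolded, and ethanol probably aggregates them onto the beads while concentrated MES screens charge. This process, SP3, should therefore leave only about 20 µg or less behind. Keep pH 6.0, mix with 2 mg of beads in 40 µl, add 400 µl of ethanol, shake for five minutes and separate. Confirm the estimate for trout using matrix-matched standards.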